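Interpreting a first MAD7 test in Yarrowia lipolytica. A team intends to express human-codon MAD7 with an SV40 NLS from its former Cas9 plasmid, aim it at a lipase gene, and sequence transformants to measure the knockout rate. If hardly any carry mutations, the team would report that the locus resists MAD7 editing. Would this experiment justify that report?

Most people would try more guides first, but further failures would not show that the locus resists editing, because every guide shares one nuclease construct. In Komagataella phaffii, human-codon MAD7 on an episomal HTX1 vector disrupts GUT1 poorly with SV40 and far better with that yeast's Set7 NLS, and codon optimization matters too. Whether Yarrowia behaves likewise needs checking. Compare C-terminal Set7 and SV40 side by side, using several human-codon versions and a shared guide at a readily edited control gene. Retest the lipase gene with the best construct before reporting.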